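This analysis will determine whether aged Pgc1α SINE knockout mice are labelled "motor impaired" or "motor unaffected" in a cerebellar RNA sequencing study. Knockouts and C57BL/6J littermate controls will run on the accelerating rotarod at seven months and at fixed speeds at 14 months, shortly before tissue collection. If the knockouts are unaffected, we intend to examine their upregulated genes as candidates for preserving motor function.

Before collecting tissue, give every mouse two reversing-rod trials at 10 rpm, with a direction change about every 15 seconds and a limit of 5 minutes per trial. Fixed speeds alone would mislabel this cohort. Older, rod-experienced knockouts perform like equally trained controls at all those speeds but are impaired on the unfamiliar reversing task, so we could end up seeking protective genes in affected animals.

The sample metadata will carry the training history alongside any fixed-speed null. We will assign "motor unaffected", and pursue the candidate search, only if knockouts also match controls under reversal.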